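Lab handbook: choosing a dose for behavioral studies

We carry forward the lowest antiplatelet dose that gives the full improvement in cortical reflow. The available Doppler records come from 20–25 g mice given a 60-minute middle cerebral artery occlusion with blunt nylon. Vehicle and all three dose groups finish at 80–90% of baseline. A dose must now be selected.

1. Postpone selection, because near-complete spontaneous recovery can flatten a real dose response.
2. Give heat-blunted, disinfected filaments repeated dips in fibrillar aggregometry collagen at 1 mg/ml, then air-dry. The coating activates platelets to prolong the deficit.
3. Confirm about 5 µg each by weighing a batch, since dip counts are not standardized.
4. Pilot against size-matched bare filaments with vehicle, because the evidence is preliminary. Expect roughly two-thirds of flow to remain missing after withdrawal.
5. Repeat the dose series with coated filaments before choosing, so that doses have room to separate.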